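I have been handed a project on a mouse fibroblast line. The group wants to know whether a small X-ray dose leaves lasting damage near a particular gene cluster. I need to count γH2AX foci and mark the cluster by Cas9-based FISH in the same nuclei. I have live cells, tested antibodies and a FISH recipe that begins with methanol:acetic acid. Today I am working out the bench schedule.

Most people would follow the FISH recipe and stain afterward. That acid extracts histones, so my mildly damaged cells would look almost untouched. Instead, I will fix in cold methanol, finish both primary and fluorescent secondary staining, and only then apply 1:1 methanol:acetic acid for 20 minutes at −20°C. Finished staining survives without a crosslinker. I expect similar counts, although contrast and measured colocalization may drop. Results vary between labs, and my line may behave differently, so I will check counts against methanol-only coverslips after the acid and again after FISH.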